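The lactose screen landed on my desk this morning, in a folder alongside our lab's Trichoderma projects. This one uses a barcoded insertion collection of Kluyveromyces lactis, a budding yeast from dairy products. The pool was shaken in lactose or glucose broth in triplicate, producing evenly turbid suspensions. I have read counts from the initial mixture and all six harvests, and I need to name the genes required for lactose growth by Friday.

This organism buds and grew as an even suspension, so its daughter cells were separating and remixing. With our molds I would distrust liquid biomass, since mycelium can give barely correlated replicates, perhaps through chance differences among germlings. There I would use plates and harvest fresh conidia. These flasks contain no mycelium, and I can analyze them normally.

I will use insertions in the central 90% of each coding sequence, with at least three reads per barcode and twenty per gene over the samples compared. After converting counts to proportions, I will take log2(lactose proportion / initial proportion) and average by gene. Then I will repeat that with glucose as the baseline to remove mutants that simply grow badly. My list will contain genes scoring below −1.5, and more than three standard errors below zero, on both baselines.

As routine quality control, I will compare replicates and look for loss of the lactose permease and beta-galactosidase mutants. Candidates backed by several insertions go first for individual growth tests. The existing harvests should do for Friday.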